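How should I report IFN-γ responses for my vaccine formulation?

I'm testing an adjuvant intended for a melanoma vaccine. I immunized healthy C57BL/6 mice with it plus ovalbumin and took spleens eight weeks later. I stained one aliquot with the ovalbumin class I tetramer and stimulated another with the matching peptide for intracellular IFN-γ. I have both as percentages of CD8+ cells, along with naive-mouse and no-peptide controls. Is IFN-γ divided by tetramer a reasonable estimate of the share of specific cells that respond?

A hasty calculation would mainly go wrong by leaving in background or gating out responders that have dimmed their CD3 and CD8. With those handled, your ratio is a reasonable estimate.

The denominator becomes a serious concern when cells have recently been primed against a self antigen and are recovered from a tumor. Low receptor density or affinity may then prevent tetramer staining even though strong peptide still elicits IFN-γ, making impaired cells look highly functional. You have resting splenic memory cells against a foreign protein in mice without tumors. Such cells generally bind this tetramer well, so go ahead as usual.

Gate live singlets, including the dim responders. Subtract the naive-mouse signal from the tetramer percentage and the no-peptide signal from the IFN-γ percentage. For each mouse, calculate 100 × corrected IFN-γ frequency ÷ corrected tetramer frequency, then summarize across mice.

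Show the two underlying frequencies as well. They come from separate aliquots, so the ratio is approximate, and ordinary measurement noise can occasionally push it slightly above 100%.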